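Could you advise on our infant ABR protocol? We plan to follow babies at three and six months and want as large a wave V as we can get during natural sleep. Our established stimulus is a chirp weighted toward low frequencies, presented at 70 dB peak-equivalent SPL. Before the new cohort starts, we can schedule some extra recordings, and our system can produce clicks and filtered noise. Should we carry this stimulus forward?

Try white, but check before switching. In normal-hearing adults at higher levels, pink chirps shrink basal responses and give less wave-V benefit than white, and your babies may follow suit. In the same infants, record both chirps and clicks matching each in spectrum and energy. Repeat in spectrally matched noise highpassed at 2 kHz, adjusted for your level. Subtract masked from quiet responses, then compare each chirp's basal remainder with its click's. If your tilted chirp loses nothing there and equals white's benefit in quiet, keep it. Otherwise, move to white.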